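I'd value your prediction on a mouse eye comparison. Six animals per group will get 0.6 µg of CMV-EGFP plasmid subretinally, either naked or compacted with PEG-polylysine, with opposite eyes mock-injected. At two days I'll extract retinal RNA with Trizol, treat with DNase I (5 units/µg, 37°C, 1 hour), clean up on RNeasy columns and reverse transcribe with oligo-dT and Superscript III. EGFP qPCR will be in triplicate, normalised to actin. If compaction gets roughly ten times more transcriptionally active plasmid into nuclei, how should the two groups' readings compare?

The main thing to weigh is plasmid carryover. You are injecting roughly 10¹¹ copies, EGFP primers cannot distinguish plasmid from cDNA, and compaction protects DNA from nucleases, so surviving DNA could favour the compacted group.

That protection depends on electrostatic binding, however, which the concentrated guanidinium in Trizol should disrupt. Acid phenol extraction then removes most of the DNA, and what remains faces a generous DNase digestion and a column. As a rough estimate, if a tenth of the dose remains in the tissue, extraction leaves 1% of that, and digestion and cleanup leave 0.1% of the remainder, you have about 10⁵ copies per retina. Even tens of thousands of cells with a few hundred transcripts each would supply around 10⁷. Carryover would therefore compete only if expression were very weak or digestion failed. Oligo-dT priming does not itself exclude DNA, but a no-RT reaction trailing by five or more cycles would confirm a contribution of a few percent at most.

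With the same promoter in both groups and two days for expression, I expect actin-normalised EGFP to be roughly tenfold higher with compacted plasmid, or about 3.3 cycles lower in ΔCt. Mock-injected eyes should be at background.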